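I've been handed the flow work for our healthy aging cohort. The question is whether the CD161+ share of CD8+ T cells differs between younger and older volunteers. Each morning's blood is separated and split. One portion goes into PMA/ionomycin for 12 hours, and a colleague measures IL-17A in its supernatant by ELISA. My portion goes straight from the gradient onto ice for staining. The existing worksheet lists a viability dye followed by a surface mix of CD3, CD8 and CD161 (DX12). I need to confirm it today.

My one question is whether CD161 will be on the surface when I add the antibody. Strong stimulation such as PMA/ionomycin lowers it there, apparently by internalization, and surface staining then undercounts positive cells. With cells treated that way, I would add DX12 after permeabilization, alongside any cytokine antibodies, to regain some of the signal.

Here, though, the sample is split before anything is added. Only the ELISA portion meets PMA/ionomycin, and those cells never reach my tubes. Mine are resting, so there is no stimulation-induced loss to recover. Permeabilizing them would add handling and possible background without helping to answer our question.

I'll confirm the worksheet as written. I'll apply the viability dye, stain CD3, CD8 and CD161 together on intact cells, wash and acquire. After gating live, single CD3+ CD8+ cells, I'll set the CD161 boundary with a fluorescence-minus-one control. Each volunteer's result will be CD161+ CD8+ T cells divided by all CD8+ T cells, reported as surface expression and compared between the age groups.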